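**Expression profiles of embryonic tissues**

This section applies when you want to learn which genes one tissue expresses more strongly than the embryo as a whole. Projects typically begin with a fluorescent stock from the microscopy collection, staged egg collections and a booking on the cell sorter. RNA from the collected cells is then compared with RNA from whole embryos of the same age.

1. List every fluorescent tissue in whole embryos, at high gain and at each collection stage. Sorters collect stray expression that microscopists ignore. The fly tracheal enhancer btl, for example, can also label midline, amnioserosa, lateral ectoderm and endoderm, so a midline control cannot rescue it.

2. If specificity matters, replace a broad label or pair it with one that overlaps only in the target. Validate the replacement, since it may stray too.

3. Pilot several gates, using qPCR for markers of the target, each other labelled tissue and an unlabelled tissue. This separates two faults: unlabelled-tissue markers suggest carryover, whereas off-target markers matching the target's enrichment implicate the label.

4. Compare enrichment with p/f, the target's RNA share in the sort divided by its share in the embryo. Avoid reading purity directly, because marker expression elsewhere lowers the ratio.

5. Tally in situ annotations in log2 signal bins of 0.5 to reveal genes from other tissues.

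6. Report modestly enriched cells as reporter-positive and stain for candidates, because their location remains unproven.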